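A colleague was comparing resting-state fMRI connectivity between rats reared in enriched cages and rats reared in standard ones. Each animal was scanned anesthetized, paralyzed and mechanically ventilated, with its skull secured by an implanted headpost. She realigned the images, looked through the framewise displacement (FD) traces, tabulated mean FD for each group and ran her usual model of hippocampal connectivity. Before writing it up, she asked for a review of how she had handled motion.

Her handling of motion is appropriate, and she can keep the model.

A table of mean FD would be insufficient if the subjects could move in their own ways. Among awake people, one may jitter continuously while another lies still between occasional jerks. Their means can agree while their connectivity is distorted differently. That situation calls for describing each trace's distribution, spectrum and persistence, adjusting for several principal components of those features, and testing for leftover motion effects.

These rats, however, were paralyzed and fixed by the skull. Rearing could not show itself as a style of fidgeting, because no animal could fidget. The small displacements that realignment reports in such a preparation mostly reflect estimation noise, scanner drift and apparent shifts caused by ventilation. Components built from them would spend degrees of freedom on a behavior that was absent.

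She should fit connectivity against rearing group with her planned covariates, correct for the number of connections tested, and report mean FD as a quality measure. Her methods should describe the restraint, anesthesia and ventilation as usual.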